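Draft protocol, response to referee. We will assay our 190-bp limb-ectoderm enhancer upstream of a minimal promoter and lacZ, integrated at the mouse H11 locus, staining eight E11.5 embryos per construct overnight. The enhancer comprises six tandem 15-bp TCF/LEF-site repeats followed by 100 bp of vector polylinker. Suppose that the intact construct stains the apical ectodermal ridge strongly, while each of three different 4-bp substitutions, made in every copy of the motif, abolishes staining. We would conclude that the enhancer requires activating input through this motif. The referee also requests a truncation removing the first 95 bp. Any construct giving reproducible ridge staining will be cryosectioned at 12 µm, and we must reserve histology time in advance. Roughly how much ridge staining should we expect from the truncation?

Six 15-bp repeats occupy the first 90 bp. Removing 95 bp therefore takes out every TCF/LEF site and 5 bp of polylinker, leaving 95 bp of polylinker ahead of the minimal promoter. Although half the length remains, I have no reason to expect half the staining.

Could I be misreading the substitutions? A blank ridge could mean that a mutation created a repressor site, in which case deleting the region might preserve expression. But three different substitutions would each have had to create one, and the polylinker would have to drive ridge expression itself. Loss of activation is much simpler, and fits the Wnt activity of the ridge. TCF/LEF proteins can also repress, but disrupting their binding should already have exposed any activity they were holding down.

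Blue stain only tells me that galactosidase is present, so I should consider what else could supply it. The minimal promoter might respond to sequences near H11, the polylinker might contain a cryptic element, or overnight incubation might reveal endogenous enzyme. Yet all three mutants share that locus, promoter, polylinker and staining procedure, and their ridges are blank. Those sources have effectively been tested. Overnight staining could saturate the intact construct's signal and hide a partial reduction, but that same sensitivity makes the mutant negatives more convincing.

What is new in the truncation? It creates a junction and removes the repeat bases that the substitutions left alone. For either to matter, I'd need an accidental ridge enhancer at the junction, or a silencer in those bases concealing one elsewhere. Nothing suggests either. A stray random integration could colour an odd embryo, but it wouldn't reproduce a ridge pattern across independent ones. An embryo lacking the transgene would also be blank, though routine genotyping of the knock-ins covers that.

So the truncation amounts to a promoter-only control, and I'm highly confident of the outcome. I expect no reproducible ridge staining, most likely none of the eight embryos, and I'll reserve no cryosectioning time for this construct.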